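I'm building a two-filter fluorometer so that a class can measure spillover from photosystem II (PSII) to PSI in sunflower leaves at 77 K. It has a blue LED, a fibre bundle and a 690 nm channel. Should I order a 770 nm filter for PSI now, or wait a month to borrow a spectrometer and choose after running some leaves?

Your design relies on spectral distance to keep one source out of another's channel. But faint stray emission can be a large share wherever the wanted signal is also faint, and a filter can't tell them apart. Tumor imagers meet this with probes meant to stay dark until an enzyme acts: unwashed, intact probe glows enough to make normal tissue look active.

Your supposedly dark source is PSII, whose strongly variable light your students would report as extra spillover. As it happens, its emission in leaves declines only slowly through the far red, while the PSI band drops steeply. By 770 nm you have passed the cleanest point, near 750 nm.

So wait for the spectrometer, and make sure that it can follow induction. Give the leaves the pretreatment the class will use, say thirty minutes of weak far-red light. Record Fm and R = Fv/Fm at 690 nm and across 730–780 nm, and buy the filter at R's minimum. Fit R = γR690 + (1 − γ)RI, where RI describes pure PSI and γ = (a + bλ)/Fm is PSII's share. Give the students γ for their filter, and have them calculate spillover as (R/R690 − γ)/(1 − γ).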